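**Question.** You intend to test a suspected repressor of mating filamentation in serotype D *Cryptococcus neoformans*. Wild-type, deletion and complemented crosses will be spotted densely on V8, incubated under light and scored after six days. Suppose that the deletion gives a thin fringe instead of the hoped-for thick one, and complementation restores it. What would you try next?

**Model answer.** Only the aftermath of an induced response is being scored, and by then a temporary effect may have passed. Similarly, bacteria in fish-tank water can resemble controls soon after antibiotics stop, possibly because fresh water flushes the tank. Here, six days could hide an early surge of filamentation, making a repressor seem an activator. Complementation links phenotype to gene without settling direction.

A repressor mutant can filament by about 8 hours despite a thin fringe later. Reports from different laboratories conflict, so I would test for this. I would dilute count-matched mixtures, spread them on thin V8 films at 26°C, and photograph the sparse interior at 8, 18 and 44 hours. Earlier and more numerous filaments there would indicate repression.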